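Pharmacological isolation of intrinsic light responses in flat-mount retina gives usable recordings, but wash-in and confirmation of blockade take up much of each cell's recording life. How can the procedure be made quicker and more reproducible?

Block the retina before patching and keep the blockers running all session. Perfuse for 15 to 20 minutes during dark adaptation, using Ames' medium at 32 to 34 °C and 4 to 6 mL/min. A reasonable mix is 50 µM L-AP4, 50 µM D-AP5 and 20 µM NBQX, plus 1 µM ACET to cover kainate receptors in the OFF pathway.

In mouse retina, residual OFF input can leave a small sustained hyperpolarization that spike recordings may miss. This varies between preparations, so check when first setting up by recording an OFF cell's voltage during 15-second steps, before and after ACET.

Confirm blockade once per piece with loose-patch recordings from conventional ON and OFF cells, including a long step at your brightest intensity, and recheck at the end. Each target cell then needs only a brief flash below melanopsin threshold, which takes seconds. Reject recordings with fast responses at either light onset or offset, and recheck the block if your experimental steps cause sustained hyperpolarization.

For reproducibility, use single-use frozen aliquots, remove the vitreous thoroughly, and fix the delay from break-in and the interval between steps. Recirculating 50 to 100 mL of continuously carbogenated solution keeps drug costs down.

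If you need before-and-after data from the same cell, shorten the tubing, keep the bath near 1 mL and time the exchange with dye. Loose-patch or perforated-patch recording will buy you more time. Use a fresh piece for each comparison, because washout is slow, and keep the spare quadrants oxygenated in darkness.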